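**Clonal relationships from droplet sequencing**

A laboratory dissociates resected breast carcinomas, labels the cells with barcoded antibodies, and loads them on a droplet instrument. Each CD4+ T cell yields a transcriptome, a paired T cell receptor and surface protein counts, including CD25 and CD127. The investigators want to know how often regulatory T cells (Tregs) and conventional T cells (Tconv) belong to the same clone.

Use the background-corrected antibody counts to define three groups: CD25-negative Tconv, CD25+CD127-low Tregs, and CD25+CD127+ cells. Blood conventions would assign the third group to Tconv. In breast tumors, however, these cells can resemble activated Tregs and share many clones with them. That assignment would make sharing between Treg-like cells look like sharing between lineages.

Treat the double-positive cells as provisionally Treg-like, and compare their transcripts with both other groups from the same tumor. FOXP3, CTLA4, CCR8 and LAYN support the label even when IL7R remains detectable. High CD40LG, TCF7 and ANXA1 without those genes favor conventional identity. The expectation rests on few tumors, so this check matters. Inspect the Treg group as well, since it can contain FOXP3-poor, CXCL13-rich cells of uncertain identity.

For each patient, calculate all three pairwise Morisita–Horn similarities as 2Σpᵢqᵢ/(Σpᵢ² + Σqᵢ²), where pᵢ and qᵢ are the frequencies of clone i in the two groups. List the clones found in all three. Merge groups only to show how much the answer depends on their assignment.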